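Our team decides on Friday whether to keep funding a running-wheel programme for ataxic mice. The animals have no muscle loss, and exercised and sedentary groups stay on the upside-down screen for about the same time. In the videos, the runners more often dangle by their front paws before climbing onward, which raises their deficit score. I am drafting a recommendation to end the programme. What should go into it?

Such dangling often arises when a mouse is coordinated enough to spare its hind feet. Ataxic mice generally hang on with all four and halt briefly, so your score may be penalising recovery.

Hold the recommendation. Have a blinded colleague remove these releases from the deficit score, count them as possible improvement, and list missed grasps and falls separately. Total the halts lasting about a second or more, treating more as worse. This interpretation is provisional, so check within each group that releases accompany better beam walking before deciding.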